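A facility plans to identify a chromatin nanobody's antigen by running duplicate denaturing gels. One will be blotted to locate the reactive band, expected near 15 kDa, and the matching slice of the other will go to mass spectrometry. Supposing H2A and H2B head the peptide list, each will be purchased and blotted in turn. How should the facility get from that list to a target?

Mass spectrometry lists the proteins sharing a slice, and the blot shows that something at that position binds. Neither establishes that one protein suffices, so testing hits individually can discard the answer. Chromatibody, a llama nanobody, gives a histone-sized band but needs H2A and H2B together. That requirement holds reproducibly in ELISA, while its blot behavior has only been judged by eye, with no assurance that other nanobodies share it.

So blot the assembled dimer beside matched amounts of each subunit and the original sample. If only the pair reacts, incubate each blotted histone with its soluble partner and probe again. Also compare subunits and dimer by ELISA, coating at 10 µg/ml.

Why would a dimer binder work after SDS treatment? The mechanism is unknown. The histones might overlap in the gel and reassociate as SDS leaves the membrane, or histone might leach off and rebind during incubation.

The decision doesn't depend on which is right. Report a single histone if it reacts alone, and report the dimer if blot, overlay and ELISA all require both.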